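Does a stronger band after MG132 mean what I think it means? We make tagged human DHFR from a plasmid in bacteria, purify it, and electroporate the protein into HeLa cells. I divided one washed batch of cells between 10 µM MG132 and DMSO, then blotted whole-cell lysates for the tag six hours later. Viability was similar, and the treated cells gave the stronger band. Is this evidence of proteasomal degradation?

Yes, it is. Such blots can mislead when the cells make the protein from a transgene, because long, high-dose MG132 can lower its mRNA and weaken the band even with a constitutive promoter. You delivered purified protein, so your cells have no transgene transcript to lose, and both arms began with the same supply. The stronger band therefore indicates slower removal. Normalize to loading, compare with vehicle across independent repeats, and confirm with epoxomicin, since MG132 also inhibits other proteases. You do not need qPCR.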